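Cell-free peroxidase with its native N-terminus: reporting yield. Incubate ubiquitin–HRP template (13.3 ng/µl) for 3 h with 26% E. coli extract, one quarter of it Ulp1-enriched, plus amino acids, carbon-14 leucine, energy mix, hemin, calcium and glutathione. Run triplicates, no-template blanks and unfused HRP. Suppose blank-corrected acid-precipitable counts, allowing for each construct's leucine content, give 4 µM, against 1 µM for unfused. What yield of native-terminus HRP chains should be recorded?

Acid-precipitable counts measure leucine incorporated into protein, whether or not the tag has come off. The 4 µM therefore represents native-terminus HRP only if cleavage is essentially complete.

Here the protease does not match the tag. Ulp1 recognises the SUMO fold and does not process ubiquitin fusions, although both tags end in Gly-Gly. E. coli extract has no ubiquitin-processing activity that can be relied on to do the job, so nearly all the product should remain fused, and more Ulp1 or a longer incubation will not help. The fourfold gain over unfused HRP reflects greater synthesis only. Peroxidase activity would not establish cleavage either, since the fusion may be active.

To obtain the native terminus, use a deubiquitinase such as Usp2 or switch to SUMO–HRP. Then measure the cleaved fraction by SDS-PAGE and autoradiography, comparing the roughly 43 kDa fusion with 34 kDa HRP.

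Record about 4 µM total ubiquitin–HRP fusion, with the yield of native-terminus HRP unmeasured and expected to be near zero.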